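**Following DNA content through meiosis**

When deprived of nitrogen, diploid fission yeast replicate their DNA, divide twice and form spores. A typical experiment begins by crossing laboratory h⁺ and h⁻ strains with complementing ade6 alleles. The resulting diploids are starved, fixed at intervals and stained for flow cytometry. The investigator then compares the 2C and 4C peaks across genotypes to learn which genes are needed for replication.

This comparison assumes that every cell expresses both mating types. Adenine selection does not ensure that. Some cells express only one and should stay at 2C, imitating an arrest, while others mate and enlarge the higher peaks. Ongoing mat1 switching is the suspected source, though the evidence is indirect.

Start instead from prototrophic mat1-P and mat1-M parents, each bearing the switching-defective H1Δ17 mutation. Link the two alleles to different resistance genes, such as natMX and hphMX, and place any test deletion in both parents with a third marker. Cross on malt extract agar, transfer the next day to yeast extract agar containing both drugs, and begin cultures from fresh colonies. The mutation fixes each allele's identity, and double selection keeps both present.

Verify the population with two fluorescent reporters driven by the map3 and mam1 promoters. Starved cells should lie mostly on the diagonal of a two-color plot. Remove clumps from the analysis and confirm meiosis microscopically. Where conventional diploids are unavoidable, analyze only small starved cells that express both reporters.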